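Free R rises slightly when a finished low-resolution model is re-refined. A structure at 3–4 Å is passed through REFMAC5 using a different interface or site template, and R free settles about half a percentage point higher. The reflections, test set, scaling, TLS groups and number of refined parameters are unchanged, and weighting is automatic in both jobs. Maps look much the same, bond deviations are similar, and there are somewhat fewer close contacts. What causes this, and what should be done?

The likeliest cause is that the new template turns on riding hydrogens. They add no refined parameters but strengthen the repulsion between atoms, which reduces close contacts. In REFMAC5 at worse than 3 Å they also tend to raise R free by about this much, though the reason is unclear and it may vary with version. A higher van der Waals restraint weight can do the same.

Compare the keywords and program versions in the two logs, especially MAKE HYDR and VDWR. Then rerun from the same coordinates with MAKE HYDR ALL and MAKE HYDR NO, leaving everything else alone. If that doesn't reproduce the difference, match the van der Waals weight, then fix the matrix weight for this test only, since automatic weighting can settle differently.

If hydrogens are responsible, make MAKE HYDR NO your default at this resolution. Half a point with similar maps is no reason to reject the model, though, so keep the hydrogen version if it relieves troublesome clashes and its Ramachandran and rotamer statistics hold up. Set these keywords explicitly in future.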